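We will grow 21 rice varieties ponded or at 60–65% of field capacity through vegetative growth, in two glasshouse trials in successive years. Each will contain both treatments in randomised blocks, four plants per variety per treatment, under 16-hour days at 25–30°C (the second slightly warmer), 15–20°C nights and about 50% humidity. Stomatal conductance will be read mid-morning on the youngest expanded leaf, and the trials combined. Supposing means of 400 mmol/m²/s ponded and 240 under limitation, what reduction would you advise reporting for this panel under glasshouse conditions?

Your means differ by 160 mmol/m²/s, which is 40% of the ponded value, so the question is whether anything in the design makes that ratio misleading.

I would first consider pooling a warmer year with a cooler one. At 50% humidity and 25–30°C, the air's vapour pressure deficit is roughly 1.6–2.1 kPa, and each extra degree adds about 6%. That could close stomata somewhat and dry the limited pots faster. However, both treatments are randomised within each trial, so a shared proportional shift cancels in the ratio. Even if the two years gave reductions of 35% and 45%, about 40% would remain a fair summary. A slight temperature difference is unlikely to produce responses so different that pooling misleads.

The other consideration is when the leaves are read. Conductance in limited pots varies with time since watering, and the treatment gap may widen in the afternoon. But a maintained band of 60–65% of field capacity leaves little room for large drying and recovery cycles, and rice is sensitive enough to respond at that level. Reading the youngest expanded leaf at mid-morning compares similar leaves before midday depression. This defines what your figure describes without biasing the comparison.

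I would report a reduction of about 40% in mean mid-morning stomatal conductance, from 400 to 240 mmol/m²/s, for these 21 varieties during vegetative growth at 60–65% of field capacity relative to ponding, across two glasshouse trials. Take its confidence interval from the combined analysis, with trial, block, variety and the relevant treatment interactions included. The figure needs no further adjustment for the claim you are making.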